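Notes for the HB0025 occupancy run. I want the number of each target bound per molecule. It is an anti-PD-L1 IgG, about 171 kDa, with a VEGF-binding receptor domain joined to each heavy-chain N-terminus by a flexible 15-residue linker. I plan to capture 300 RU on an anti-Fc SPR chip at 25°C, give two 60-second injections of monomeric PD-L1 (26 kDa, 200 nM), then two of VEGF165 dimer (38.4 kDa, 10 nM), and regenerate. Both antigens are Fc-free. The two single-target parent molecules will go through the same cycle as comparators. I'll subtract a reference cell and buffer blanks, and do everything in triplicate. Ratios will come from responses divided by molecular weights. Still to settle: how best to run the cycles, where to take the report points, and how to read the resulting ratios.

Capturing 300 RU of a 171 kDa molecule gives about 46 RU per bound PD-L1 and 67 RU per bound VEGF dimer. Each ratio is the antigen response divided by the capture response, multiplied by 171 over the antigen mass in kDa.

Since the receptor domains sit near the Fab tips, PD-L1 bound first might obstruct VEGF. To matter, it would have to exclude a sizeable fraction of sites. A flexible 15-residue linker can reach a few nanometres and PD-L1 is small, so substantial exclusion is unlikely. Comparison with the VEGF-binding parent would reveal it, and a reversed-order cycle is a cheap confirmation.

Incomplete occupancy is more plausible. Two minutes at 10 nM gives roughly 70% saturation with an association rate of 10^6 per molar per second, and essentially full saturation at several times that rate, if transport keeps up. A second injection that adds little indicates saturation, while a continuing rise calls for longer contact.

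VEGF165 also has two receptor-binding sites, so the two flexible arms can clasp one dimer, or neighbouring molecules can share dimers. Either gives about one dimer per molecule with both receptor domains occupied, which should not be mistaken for obstruction.

The plan is sound. Run conditioning cycles first, use fresh capture each cycle with matched capture-plus-buffer blanks, keep the flow at about 30 µL/min or more, and interleave the parents at similar molar capture. Read capture on the settled baseline just before antigen, and each antigen at the end of its second injection. Measure VEGF against a PD-L1-then-buffer cycle so that PD-L1 dissociation is not subtracted from it. Expect about 91 RU of PD-L1 and 67 RU of VEGF, meaning two PD-L1 molecules and one VEGF dimer per HB0025, in either order. Modest departures shared with the parents suggest inactive protein or glycan mass errors.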